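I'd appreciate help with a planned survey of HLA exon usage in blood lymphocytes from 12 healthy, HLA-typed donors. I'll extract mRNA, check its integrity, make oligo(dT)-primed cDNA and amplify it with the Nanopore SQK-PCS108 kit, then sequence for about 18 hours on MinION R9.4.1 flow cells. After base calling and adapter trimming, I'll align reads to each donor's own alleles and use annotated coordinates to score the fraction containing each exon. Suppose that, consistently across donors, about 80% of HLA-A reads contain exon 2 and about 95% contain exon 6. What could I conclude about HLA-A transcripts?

I'll follow an HLA-A transcript from the cell to the count. It is roughly 1.5 kb long, with exon 2 near the 5' end and exon 6 much closer to the poly(A) tail. If it breaks during extraction, oligo(dT) recovers the 3' piece and leaves the 5' piece behind. An integrity check limits that loss but doesn't exclude it. Reverse transcription then starts at the tail and may stop after exon 6 but before exon 2. Strand switching enriches for complete copies, yet it also occurs at broken ends and premature stops. PCR favours the resulting shorter products, and some nanopore reads end early as well.

At scoring, a read that never reached exon 2 counts the same as one that spliced it out. How much loss would I need? Since 80 divided by 95 is about 0.84, only about 16% of reads covering exon 6 must fall short over the intervening 700 or so bases. That is entirely ordinary for this kind of library. Agreement across donors doesn't help, because they all share the chemistry and exon order.

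Next I wonder about alignment. Exon 2 is highly polymorphic, but using each donor's own alleles should remove most of that mapping bias. Exon 6 is only 33 bases long, so noisy reads could misalign across it, which might explain some of its missing 5%.

I would read the gap as most likely reflecting 3' coverage bias, and I couldn't conclude that a fifth of HLA-A transcripts lack exon 2. To measure skipping, I'd keep only reads spanning exon 1 through the 3' end and count exon 1–3 junctions against exon 1–2 junctions. Truncation will give scattered read starts with coverage declining towards the 5' end, whereas skipping will give a clean gap at the splice sites. I'd confirm any such isoform by RT-PCR from the flanking exons.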